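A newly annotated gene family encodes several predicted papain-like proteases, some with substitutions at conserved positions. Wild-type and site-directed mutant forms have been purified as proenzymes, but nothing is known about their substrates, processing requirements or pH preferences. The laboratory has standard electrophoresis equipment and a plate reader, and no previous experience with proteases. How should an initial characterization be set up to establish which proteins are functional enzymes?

Screen activation conditions and activity together, using general substrates, because an unprocessed proenzyme can look just like an inactive protein. Start with wild types that retain the catalytic Cys and His, and use commercial papain to establish the assays.

- To find activation conditions, incubate each protein at pH 4, 5 and 6 with 5 mM fresh DTT and 1 mM EDTA at 30°C. Sample at 0, 0.5, 2 and 18 hours for activity and propeptide loss on SDS-PAGE. Add E-64 to gel samples before heating to prevent self-digestion.
- Assay 10 to 100 nM enzyme with quenched fluorescent casein and with 20 µM Z-FR-AMC (excitation 360 nm, emission 460 nm), from pH 4 to 8 with DTT. Read sealed black plates for 30 to 60 minutes.
- Include substrate alone, enzyme pretreated with 10 µM E-64, and ideally an identically purified catalytic Cys-to-Ala mutant to reveal contaminating proteases.
- If nothing processes, try limited pepsin or trypsin treatment, stopped with pepstatin or AEBSF respectively, with a control containing only that protease. Gelatin zymography offers another readout.

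Call a protein functional when its activity scales with concentration and disappears in the catalytic mutant, with E-64 inhibition as support. Then compare mutants under the best wild-type conditions. If a mutation restores the catalytic Cys in a cathepsin B-like member, the enzyme may work yet resist E-64 or quickly digest itself. For these, also sample the first few minutes of activation, assay immediately, and judge against the identically treated inactive parent. Report negatives as having no detectable activity, since they may need another substrate or activator.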